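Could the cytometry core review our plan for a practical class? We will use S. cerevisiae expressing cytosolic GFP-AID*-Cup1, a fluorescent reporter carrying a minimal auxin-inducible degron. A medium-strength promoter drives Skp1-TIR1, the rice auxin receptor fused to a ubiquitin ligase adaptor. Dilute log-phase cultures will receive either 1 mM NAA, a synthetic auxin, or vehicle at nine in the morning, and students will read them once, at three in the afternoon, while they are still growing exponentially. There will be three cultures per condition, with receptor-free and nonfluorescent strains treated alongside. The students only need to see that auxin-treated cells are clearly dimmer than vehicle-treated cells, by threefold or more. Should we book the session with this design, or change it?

The requirement is a threefold difference at a single late reading, so the relevant question is whether anything accompanying auxin treatment could hide or imitate a large loss of GFP.

Timing looks comfortable. Auxin-dependent degradation in yeast generally acts within tens of minutes to a couple of hours, and six hours should allow a new steady state. Recovery through loss of the inducer is unlikely, because NAA is chemically stable and supplied at a dose commonly used in yeast. The reporter is cytosolic and thus accessible to the ligase and proteasome, while exponential growth avoids complications from starvation.

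NAA is also a weak acid, and at 1 mM it could slow growth or lower cytosolic pH, altering GFP brightness without degradation. Those effects would appear in the treated receptor-free strain, which is already included. Any fluorescence from the compound or from stressed cells would appear in the nonfluorescent strain, and NAA itself is excited in the ultraviolet, well away from the 488 nm laser. The solvent is matched by the vehicle.

The receptor could cause some degradation without auxin, dimming the vehicle cultures and narrowing the window above autofluorescence. This is a real possibility with TIR1 systems, but moderate receptor expression limits it, and nothing stated suggests a reporter close to background. The receptor-free comparison would show its extent. Cup1 binds copper, but no difference in copper is introduced between the cultures, so that offers no route to a false result.

A single reading cannot give a degradation rate, but the class does not need one. Three cultures per condition are ample for a difference of this size, and the existing strains cover the plausible alternative explanations.

The auxin-treated cells are very likely to be at least threefold dimmer by three in the afternoon. That expectation rests on the general behaviour of this degron system, since no measurement of this particular strain has been supplied. The session should be booked with the design as it stands.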